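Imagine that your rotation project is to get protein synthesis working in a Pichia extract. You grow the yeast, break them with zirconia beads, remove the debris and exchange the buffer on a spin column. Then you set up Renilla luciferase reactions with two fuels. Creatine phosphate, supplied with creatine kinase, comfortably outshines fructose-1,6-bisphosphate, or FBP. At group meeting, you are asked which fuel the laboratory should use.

Your answer should be that you need one more extract, made without the column. Think about how each fuel becomes ATP. Creatine phosphate needs a single enzyme, and you pipetted that in. FBP needs a working stretch of glycolysis, and buffer exchange probably discarded small molecules on which it depends. Leave those in a Pichia extract and FBP can come out ahead by something like twofold.

So divide your next preparation into a crude portion and a desalted portion. Two portions and two fuels give you four conditions. Start each with 35% lysate and 20 mM fuel, read Renilla throughout, and run controls lacking template. Then optimise each fuel on its own terms.

Could you save a day by putting NAD and phosphate back? Apparently not. We don't know exactly what goes missing, and extra NAD can actually reduce output from crude extract.

The size of the advantage rests on little evidence, so confirm your winner in separate preparations. And if your application demands desalted extract, creatine phosphate remains the sensible default.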